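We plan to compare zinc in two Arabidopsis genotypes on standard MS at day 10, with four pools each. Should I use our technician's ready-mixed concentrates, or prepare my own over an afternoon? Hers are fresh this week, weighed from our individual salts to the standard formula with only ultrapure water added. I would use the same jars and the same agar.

Ready-made mixtures invite a question, since their contents can depart from their names and move every result at once. A pesticide that is stronger than its label, for example, exaggerates toxicity throughout a dose series. For MS, the departure to know about is citrate, which one commercial premix includes at 50 µM. It can reduce seedling iron and make genotypes differ in zinc.

For that to happen, someone has to put in an ingredient beyond the recipe. Your technician adds none, and your own stocks would come from the very same jars. Metal comparisons need a baseline made from individual salts, with citrate present only as a deliberate treatment, and hers already is that baseline. Use her concentrates, adjust to pH 5.7, and pour as usual.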